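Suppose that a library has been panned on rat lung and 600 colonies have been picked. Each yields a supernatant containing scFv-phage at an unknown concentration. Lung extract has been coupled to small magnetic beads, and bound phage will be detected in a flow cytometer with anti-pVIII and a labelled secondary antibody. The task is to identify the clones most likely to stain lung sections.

Bead fluorescence includes phage held nonspecifically, and their number tends to grow with titre. Washing before staining can therefore make a prolific nonbinder look positive.

The remedy is to keep free phage present during primary staining, where they probably consume excess antibody while leaving enough to reveal binders. Following overnight incubation at 4°C, add anti-pVIII at 1 µg/mL to the unwashed, unspun mixture. Shake for an hour at room temperature, and only then pellet the beads and wash once in PBS. Apply secondary at about 4 µg/mL. Divide each geometric mean fluorescence by the average for phage lacking scFv over the expected titres, and treat an arbitrary ratio of two or more as grounds for titring, sequencing and testing on tissue.

The mechanism is unproven and the practice derives from a single system. Before committing a library, stain control phage from 10^8 to 10^10/mL in both orders, ideally beside a known binder, and prefer the flatter, less scattered baseline. Recheck if you increase the primary, since extra antibody may overwhelm the competition.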